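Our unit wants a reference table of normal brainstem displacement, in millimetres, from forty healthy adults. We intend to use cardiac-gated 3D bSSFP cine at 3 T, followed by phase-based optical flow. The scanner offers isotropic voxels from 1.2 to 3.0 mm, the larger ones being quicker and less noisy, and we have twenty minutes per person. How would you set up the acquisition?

Start from the fact that you want an absolute distance from a method that only sees patterns of light and dark. With such methods, enlarging the sampling element does more than average the movements inside it. It also combines materials whose signals may vary for other reasons, and that variation can be mistaken for motion.

The brainstem is bathed in pulsing cerebrospinal fluid, which large voxels fold in with the tissue. The quick option could give you a normal range that is too high, so that healthy people scanned more finely later would look abnormally still.

In brain cine analysed this way, estimates hold steady from 1.2 to 1.8 mm and can rise beyond that, even when matrix size and physical smoothing are kept equal. The evidence is qualitative, and partial volume is only the likely reason. Pick a size in that range that fits your slot, say 1.6 mm, and use it for everyone. Pad to a common matrix, start with a Gaussian window of σ = 6 mm, and freeze the settings once tuned. Check a few volunteers against DENSE, which encodes displacement directly, and publish the values as apparent displacement with the voxel size stated.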